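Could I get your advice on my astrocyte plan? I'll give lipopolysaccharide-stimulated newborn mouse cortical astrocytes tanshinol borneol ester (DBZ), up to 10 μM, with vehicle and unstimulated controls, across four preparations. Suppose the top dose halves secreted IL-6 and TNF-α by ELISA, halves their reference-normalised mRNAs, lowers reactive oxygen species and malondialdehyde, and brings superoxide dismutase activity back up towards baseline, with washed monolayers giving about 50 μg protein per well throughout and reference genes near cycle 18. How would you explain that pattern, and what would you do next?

I'd read that as DBZ damping the inflammatory response to lipopolysaccharide and easing the accompanying oxidative stress. My working explanation would be less NF-κB-driven transcription, possibly with stronger Nrf2-driven antioxidant defence, and I'd test those next.

My first thought when everything falls by half is whether the top dose has just killed half the cells. But then the washed monolayers should have lost a good deal of protein, and yours stay at about 50 μg. With matched fractions of each well assayed, the reference genes would also come up roughly a cycle later, and they hold near 18. Besides, the cytokine messages fall relative to those references, and superoxide dismutase activity recovers. Cell loss doesn't explain this.

Since mRNA and secreted protein fall by similar amounts, the main action is probably at transcription or message stability, with no need to invoke a block in secretion. Lower reactive oxygen species and malondialdehyde fit with less oxidant burden and less lipid peroxidation. What I can't tell yet is the order. Oxidants amplify inflammatory signalling, and inflammatory signalling generates oxidants, so DBZ could enter that loop at either point.

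I'd start with a time course, looking at IκBα loss, p65 nuclear entry and p38 phosphorylation over roughly 15 to 60 minutes. Co-staining for GFAP will place the p65 response in the astrocytes themselves. Then I'd measure nuclear Nrf2, HO-1 and NQO1 over roughly 4 to 24 hours, including DBZ alone.

The most informative experiment after that is Nrf2 knockdown. If DBZ loses both effects, Nrf2 is needed for both. If cytokine suppression survives, I'd pursue the pathway between TLR4 and NF-κB. Finally, I'd add DBZ a few hours after stimulation to see whether it can quieten a response already under way, which matters most for its use as a treatment.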